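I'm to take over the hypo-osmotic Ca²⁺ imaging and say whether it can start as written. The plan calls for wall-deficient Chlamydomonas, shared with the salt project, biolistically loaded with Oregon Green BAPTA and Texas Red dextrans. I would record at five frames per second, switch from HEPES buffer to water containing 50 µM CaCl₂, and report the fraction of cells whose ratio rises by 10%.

So a mutant suited to one stimulus is being borrowed for another. That treats sensitivity as a single property of the cell. But different stresses may be detected by different means, and a defect that favours one response could disable the next.

Salt draws water out, whereas my switch drives it in. I couldn't deduce the strain ranking from that, but it does appear to reverse. Wall-deficient cells are the better responders to NaCl and stay quiet in near-water, where half or more of walled cells spike. Perhaps contacts between wall and membrane help sense the shock, or perhaps the mutants differ otherwise. The evidence is too slight to settle that, or to exclude a few responders. Still, I'd risk reporting that the alga ignores a shock that it normally detects.

The cutoff would push me towards the same mistake, since a typical spike with these dyes is only about 6%.

I'll make two changes before starting. The cells will be a walled wild type, and an event will be a green/red ratio over 3% above its fitted baseline for at least two frames running. The near-water switch stays. I'll also record unstimulated cells to see how often noise passes the lower cutoff.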